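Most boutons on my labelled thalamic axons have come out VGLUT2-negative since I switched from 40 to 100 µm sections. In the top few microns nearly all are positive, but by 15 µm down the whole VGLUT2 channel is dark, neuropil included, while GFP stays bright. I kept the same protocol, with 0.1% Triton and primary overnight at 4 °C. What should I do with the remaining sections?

Stain them longer and with more detergent. The dark neuropil shows that the antibodies are not reaching the middle, so the deep boutons cannot be scored as negative. GFP stays bright because it needs no antibody.

Work free-floating on a shaker. Block for two hours at room temperature in 5% normal serum with 0.5% Triton, then incubate in primary for three days at 4 °C in the same buffer with 0.02% azide. Give the secondary 24 to 48 hours, and wash four times for 30 minutes after each antibody. Allow about 500 µl per section.

Try two sections first, one at your usual primary concentration and one at double, since abundant VGLUT2 can soak up antibody near the surface. Plot neuropil intensity against depth, and process the rest once puncta remain clear through the centre. Keep the others in cryoprotectant at −20 °C meanwhile.

If the core stays dark, run the primary at room temperature and use a Fab or nanobody secondary. Failing that, cryoprotect in 30% sucrose, freeze flat and recut to 30 to 40 µm, accepting shorter axon segments. Sections already stained can often be unmounted and restained, or analysed within a fixed, well-labelled surface zone that is the same for every animal.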